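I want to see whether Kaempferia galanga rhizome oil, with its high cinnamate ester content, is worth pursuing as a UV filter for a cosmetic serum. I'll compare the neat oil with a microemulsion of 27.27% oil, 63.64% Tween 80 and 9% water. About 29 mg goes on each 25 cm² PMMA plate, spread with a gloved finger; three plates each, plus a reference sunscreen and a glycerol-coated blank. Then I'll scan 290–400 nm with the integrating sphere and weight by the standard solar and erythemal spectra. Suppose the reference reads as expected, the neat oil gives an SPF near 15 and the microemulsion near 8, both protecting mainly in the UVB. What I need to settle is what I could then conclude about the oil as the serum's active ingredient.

Your glycerol blank doesn't contain Tween 80, so it is fair to ask whether the carrier supplies some of the microemulsion's protection. An SPF of 8 requires an effective absorbance of about 0.9. Your loading of roughly 1.2 mg/cm² gives a film only about 10 µm thick, and Tween 80 has no strong chromophore above 290 nm, so I would expect it to add a few hundredths at most. Microemulsion droplets scatter little, and the sphere collects forward-scattered light anyway. The neat oil also protects without any carrier, in the region where ethyl p-methoxycinnamate absorbs strongly. The carrier therefore won't change your reading.

It might also seem suspicious that 27% oil retains about half the SPF. However, transmission through a strongly absorbing film on rough PMMA is dominated by its thinnest patches, so SPF does not scale simply with concentration. Differences in spreading and evaporation can contribute too. Those values are compatible, though they don't establish that the microemulsion enhances the oil's activity.

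You could conclude that the oil is a real, moderate UVB filter in vitro, that it retains useful activity in this formulation, and that it is worth pursuing. Its weak UVA coverage means a broad-spectrum serum would need a partner filter. The values of 15 and 8 are screening figures for these films, and a serum containing only a few percent oil would give less. The next steps are to test photostability and skin tolerance at your intended concentration, with finished-product SPF testing and filter approval needed before a sunscreen claim.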